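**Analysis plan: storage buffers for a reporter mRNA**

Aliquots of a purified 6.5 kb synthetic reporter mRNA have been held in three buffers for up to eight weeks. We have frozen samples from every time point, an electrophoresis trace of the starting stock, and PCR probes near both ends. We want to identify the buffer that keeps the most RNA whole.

**Measurement.** We will use duplex one-step RT-ddPCR, keeping positive droplets under 20%. Enclosing RNA before copying keeps its ends together and, after Poisson correction, can nearly reproduce electrophoresis up to about 9 kb. Ordinary hexamer or oligo(dT) cDNA can lose that connection, which we would mistake for storage damage. Bulk synthesis with SuperScript IV and one gene-specific 3′ primer suits overlapping cellular transcripts, but is supported only to nearly 3 kb.

**Qualification.** One-step and two-step workflows can both understate integrity, and their performance differs among laboratories without a known explanation. We will therefore first measure the starting stock and compare it with its trace. A substantial shortfall must be resolved before buffers are ranked.

**Calculation.** We will compute λ = −ln(negative fraction) for the 5′ assay, the 3′ assay, and both together, using double-negative droplets for λany. Linked copies per droplet equal λ5 + λ3 − λany, which removes coincidental sharing. Our endpoint is that value divided by the mean of λ5 and λ3. It describes only the span the assays cover.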